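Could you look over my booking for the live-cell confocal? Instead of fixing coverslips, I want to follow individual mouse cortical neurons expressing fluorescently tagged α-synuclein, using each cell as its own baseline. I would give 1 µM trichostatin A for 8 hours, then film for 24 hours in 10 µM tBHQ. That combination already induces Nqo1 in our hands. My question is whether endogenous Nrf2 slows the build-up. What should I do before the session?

Spend a plate on choosing your activator. Following single cells reduces noise, but every trace still contains the drug's side effects. Your tBHQ dose is where neurons begin to suffer, and it can turn on Nqo1 while leaving α-synuclein untouched. The suspected, unproven reason is that oxidative stress promotes enough aggregation to hide Nrf2's benefit.

1. Expose astrocytes and astrocyte-free neurons separately to 1, 10 and 50 µM tBHQ, or 5, 50 and 250 nM CDDO-TFEA.
2. At 8 hours, run qPCR for astrocyte Srxn1 and neuronal Jun. You need the astrocytes because Nrf2 is silenced in the neurons. Count surviving neurons at 24–48 hours.
3. Line up doses with equal Srxn1 induction, and take an effective one that neither raises Jun nor costs you cells. I would expect 250 nM CDDO-TFEA to qualify and to lower α-synuclein after trichostatin A.
4. Film with that treatment, including vehicle, single-drug and Nrf2-knockout wells.

Check Jun in sister wells too. If it rises and your traces match vehicle, switch activators before drawing any conclusion.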